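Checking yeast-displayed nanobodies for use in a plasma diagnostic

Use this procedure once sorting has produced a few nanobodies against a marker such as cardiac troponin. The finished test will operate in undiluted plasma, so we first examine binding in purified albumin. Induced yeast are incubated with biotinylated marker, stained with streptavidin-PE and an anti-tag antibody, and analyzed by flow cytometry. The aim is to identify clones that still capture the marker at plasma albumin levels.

1. Obtain a reference strain displaying an unrelated binder of the same marker, preferably from another scaffold, with no albumin affinity. This step matters most. Near-physiological albumin can boost the signal from binders while non-binders remain at background, so an unaffected clone need not give a level curve. The evidence is slight and comes from staphylococcal display, so the reference must show whether yeast behave likewise.

2. Verify that the display tag does not bind albumin, since that could distort normalization.

3. Fix the marker concentration and prepare 0, 5, 50, 200, 400 and 600 µM albumin. Several high points are needed because any boost is expected there.

4. Test the candidates, reference, parental scaffold and an irrelevant nanobody at every point. A reference tested only in buffer says nothing about the baseline's slope.

5. Inspect the controls before the candidates. Brightening negatives suggest nonspecific staining. Flat negatives with jointly brightening binders indicate an assay effect, which negative subtraction will leave intact. A candidate that dims while the reference holds or brightens suggests competition.

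6. Subtract background and divide by display level to obtain S. Compute R = S(with albumin)/S(without albumin), followed by Q = R(candidate)/R(reference). Q near one means the clone copes as well as the reference, whereas a lower Q can expose losses hidden by the boost.

7. Match marker occupancy where possible and repeat with another reference, because Q is unvalidated and presumes that both binders gain proportionally.

8. Compare losses with occupancy = T/[T + Kt(1 + A/Ka)] to see whether mutually exclusive binding explains them. T and A are free marker and albumin, with dissociation constants Kt and Ka. Albumin binding too weak to detect at a few micromolar can still compete at 600 µM.

9. Record a shared increase as retained binding. An affinity claim needs kinetics or marker titrations with separately fitted plateaus. On moving to plasma, run the reference again, because the baseline may differ.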